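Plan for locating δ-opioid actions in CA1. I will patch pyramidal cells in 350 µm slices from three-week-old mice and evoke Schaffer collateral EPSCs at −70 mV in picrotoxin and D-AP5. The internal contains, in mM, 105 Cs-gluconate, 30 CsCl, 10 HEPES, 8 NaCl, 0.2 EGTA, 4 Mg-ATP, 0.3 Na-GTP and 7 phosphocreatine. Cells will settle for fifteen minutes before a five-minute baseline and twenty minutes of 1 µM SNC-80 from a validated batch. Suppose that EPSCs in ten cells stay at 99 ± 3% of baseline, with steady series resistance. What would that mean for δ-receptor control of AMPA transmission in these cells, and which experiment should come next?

A result of 99 ± 3% would leave little room for a substantial effect under these conditions, so I need to ask what the conditions remove. The agonist is validated, twenty minutes at 1 µM should be adequate in a slice, and steady series resistance argues against an access change hiding a response.

Picrotoxin isolates the EPSC but also eliminates disinhibition, a major route of opioid action in CA1. D-AP5 excludes anything requiring NMDA receptors. Both narrow the claim, although both suit a question about direct control of AMPA transmission. Cesium blocks potassium conductances that δ receptors might recruit, but those would chiefly change excitability. The low EGTA leaves calcium signals largely intact, and ATP and GTP support G-protein activation.

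The pipette, however, is also an enormous sink for cytoplasm. Each cell will have been dialyzed for twenty minutes before the drug arrives and forty by the end. Soluble components needed for AMPA receptor regulation can be lost over that interval while basal EPSCs look perfectly healthy, and nucleotides and phosphocreatine do not replace them. All ten cells would share this blind spot.

The Schaffer terminals are not dialyzed, so a change in glutamate release should still have appeared. That makes the null much stronger presynaptically than postsynaptically. Moving straight to interneurons would probably give me an effect, but would leave the AMPA question open.

I would read this as good evidence against acute presynaptic modulation, with postsynaptic control unresolved. Washout is a risk rather than a demonstrated cause, and the null may well be real. Next, repeat the experiment with amphotericin perforated patches, keeping the blockers and drug timing unchanged, and include a membrane-impermeant pipette dye so that cells with accidental break-in can be rejected.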